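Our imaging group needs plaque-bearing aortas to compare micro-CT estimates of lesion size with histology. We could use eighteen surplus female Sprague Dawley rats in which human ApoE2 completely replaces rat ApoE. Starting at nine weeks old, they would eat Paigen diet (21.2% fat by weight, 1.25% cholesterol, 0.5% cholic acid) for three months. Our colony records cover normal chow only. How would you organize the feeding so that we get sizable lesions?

Begin with just three or four females. In young Sprague Dawley males, this diet kills ApoE2 rats within three weeks and ApoE em1Sage knockouts within about two. Whether females share that fate is unsettled, and findings vary between labs, so find out in your colony. If they do share it, feeding all eighteen could leave you with nothing worth scanning.

Keep the small group on the diet for four weeks or longer, alongside matched females eating chow. Agree humane endpoints with your veterinarian, get them approved, and inspect breathing and activity morning and evening. Do not rely on a visible decline to warn you.

If one dies or becomes distressed, take the group off the diet, euthanize any that meet an endpoint and arrange prompt necropsies. The next candidate would be a Western diet without cholic acid, piloted in the same way.

If all remain healthy, move on to producing your specimens, retaining chow-fed ApoE2 controls and the twice-daily rounds to catch rarer or later trouble.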